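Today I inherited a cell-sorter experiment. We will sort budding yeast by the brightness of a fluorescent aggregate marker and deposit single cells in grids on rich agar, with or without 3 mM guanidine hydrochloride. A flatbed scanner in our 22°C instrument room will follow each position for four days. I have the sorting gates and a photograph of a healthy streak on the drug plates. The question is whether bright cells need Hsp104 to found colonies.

Colony formation on guanidine depends on both temperature and inoculum density. Although 3 mM hardly troubles wild type at 30°C, it can prevent colonies near 22°C, and diluted cells fare worse than streaks. Our sorter delivers the sparsest inoculum possible, so that photograph offers little reassurance.

My best move is to keep the plates at 30°C and bring them out briefly for scans. If they must stay cool, I'll first sort wild type and our strain onto 0, 0.5, 1, 2 and 3 mM in that room, with matching wild-type plates at 30°C. Scanning past day four will separate slow founders from failures.

For each population, I'll divide the fraction of positions forming colonies with drug by the fraction without. I want the highest dose giving reliable colonies, provided it also cures a passaged prion reporter, scored off drug against untreated cells. Such a dose may not exist.

Either way, I'll sort an HSP104 deletion onto plain agar. Blank positions implicate Hsp104 only if that strain shows the same defect.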